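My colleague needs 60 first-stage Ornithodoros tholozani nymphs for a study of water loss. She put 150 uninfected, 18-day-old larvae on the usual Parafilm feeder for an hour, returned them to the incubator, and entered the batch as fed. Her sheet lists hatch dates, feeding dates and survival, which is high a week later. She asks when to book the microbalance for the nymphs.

She should wait to book, because her sheet shows only that blood was offered. These larvae need a meal to moult and do not readily take one through a membrane, apparently because of their size. High survival may simply mean that she has many hungry larvae.

She should inspect them and feed the flat ones by overnight immersion, since they are still within the working age of 14–32 days. Each 1.5 mL conical tube takes five larvae, placed directly in 100 µL of heparinized bovine blood that is Borrelia PCR-negative and no older than a week. After a night in a 35°C bath, they need three washes in phosphate-buffered saline and drying on tissue. Engorged larvae then go into separate ventilated tubes, in darkness at 25°C and 80% relative humidity.

A few timed tubes should come first, as the ideal duration is unknown. To plan the full batch, she can divide 60 by the product of the fraction engorging and the fraction of those that moult. She may need another hatch.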